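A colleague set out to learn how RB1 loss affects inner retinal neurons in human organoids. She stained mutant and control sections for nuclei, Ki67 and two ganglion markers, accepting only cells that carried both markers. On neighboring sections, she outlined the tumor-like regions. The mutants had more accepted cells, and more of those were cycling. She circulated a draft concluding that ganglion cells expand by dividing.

That conclusion could be backwards. Proliferating cone precursors in these organoids can express several ganglion markers, so requiring two may still admit them, and a neighboring section cannot identify the cell being counted. She should replace one ganglion marker with a cone marker, such as CRX, on the counting section itself. Only ganglion-marker-positive, cone-negative cells are candidate neurons. Double-positive cells get their own tally, and Ki67 is scored within each group. Because this scheme lacks formal validation, she should first confirm that the cone marker labels her tumor cells and spares control neurons.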